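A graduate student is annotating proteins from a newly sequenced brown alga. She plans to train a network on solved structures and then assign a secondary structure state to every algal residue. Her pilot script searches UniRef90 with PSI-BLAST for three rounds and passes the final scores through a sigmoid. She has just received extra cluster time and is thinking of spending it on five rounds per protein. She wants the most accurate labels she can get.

**Question 1. Are five rounds likely to improve her labels?**

No, they may well make them worse. Iteration is good at finding remote family members, but she needs a description of each residue in the query. Remote members can have shorter helices or different loops, and their contribution probably weakens the relevant signal. Accuracy tends to slip with each later round. Even round 3 alone can trail a combination of rounds 1 and 2 by a point or two. Keeping round 1 matters, while adding round 3 to that pair generally just costs computing time.

**Question 2. How should she build the features?**

She should treat training and algal proteins alike, running each complete sequence through:

`psiblast -query protein.fa -db uniref90 -num_iterations 2 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm protein.pssm -inclusion_ethresh 0.001 -max_target_seqs 5000`

The last-round flag ensures that a profile is built from round 2's hits. The generous hit limit stops near duplicates from crowding out useful variation, and the E-value is only a customary default. She should inspect several proteins for both output files and use the first profile twice wherever the search converges early.

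Each residue then receives its one-hot code plus 40 profile values, twenty from each round. These should be the raw log-odds. The percentage columns in the same file can cost a couple of points, and a sigmoid may cost a fraction of a point by making strong scores look alike.

**Question 3. How will she know whether this works for her?**

The advantage has not appeared in every lab, so she must measure it. On validation chains with known structures, she should compare the pair with each single round and her pilot recipe, and separately switch the sigmoid on and off. Several seeds and resampling of chains will show which gaps exceed noise. If many proteins find few relatives, she can try a third block on a subset. Finally, she should score one time on a test set under 25% identical to every training and validation chain, because repeated tuning makes validation accuracy optimistic.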